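Sparse labelling aims to light up a few neurons so that their branches can be traced. A dilute vector switches on a second, fluorescent one. The dilution suited to the hippocampus can leave infected cerebellar Purkinje cells dark, probably because cell types differ in how many copies they need.

Receptor typing has a related weakness. An antibody that brightly stains one variant of CD16A on donor cells may barely mark engineered cells bearing that variant, probably because they carry less receptor. In both, conditions established on a responsive target make a weaker one seem negative.

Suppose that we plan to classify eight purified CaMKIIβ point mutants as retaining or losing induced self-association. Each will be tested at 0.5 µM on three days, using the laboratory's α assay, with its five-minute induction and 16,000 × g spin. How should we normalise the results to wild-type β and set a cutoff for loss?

The spin stands where the dilution and the stain stood, and even wild-type β is a weak target. Its clusters, probably smaller or less dense than α's, mostly stay suspended. Normalising would mean dividing by nearly zero, and competent mutants could be classed as defective.

As with the vector, the remedy is a stronger input. Pre-clear every stock at 100,000 × g for 45 min at 4 °C, then spin reactions at 100,000 × g for 30 min at 4 °C, which lifts wild-type β above background. Subtract each protein's non-induced pelleted fraction from its induced fraction. Express that difference relative to the same day's wild type, and set the cutoff only after seeing how much wild-type replicates vary at this force.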